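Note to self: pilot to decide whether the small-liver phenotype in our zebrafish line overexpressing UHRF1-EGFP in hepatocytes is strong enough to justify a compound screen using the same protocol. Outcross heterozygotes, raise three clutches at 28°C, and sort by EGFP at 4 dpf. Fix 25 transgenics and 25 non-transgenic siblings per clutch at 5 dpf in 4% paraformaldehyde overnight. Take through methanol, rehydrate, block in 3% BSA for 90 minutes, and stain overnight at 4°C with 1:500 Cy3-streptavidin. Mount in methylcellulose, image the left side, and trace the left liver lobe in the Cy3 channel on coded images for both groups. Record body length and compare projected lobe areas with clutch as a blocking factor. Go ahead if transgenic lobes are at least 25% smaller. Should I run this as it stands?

My first concern is whether Cy3-streptavidin has anything to bind, since I add no biotinylated probe. It does, because larval hepatocytes are rich in biotin-dependent carboxylases. That biotin is covalently attached to protein, so it should survive fixation and methanol, and ordinary BSA blocking will not mask it. Gut and yolk can also stain, but by 5 dpf the yolk is much reduced and the left lobe is recognizable by shape and position.

Could the transgene make the liver look smaller just by dimming it? The signal would have to fall nearly to background across a substantial rim. A 25% area loss means about 13% in linear size, or roughly 13 micrometres from each edge of a lobe assumed to be 200 across. That is about a whole cell layer, which moderate dimming of a bright organ should not hide from manual tracing. Methanol may quench EGFP, but I sort beforehand and measure both groups in Cy3, so that costs me nothing.

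Next I need the noise to be small against my threshold. Assuming a 25% coefficient of variation, including mounting angle, 75 larvae per group give a standard error on the difference of about 4% of control area. Even 40% variation gives only about 6.5%. That leaves out differences in effect between clutches, but three sibling comparisons will expose gross inconsistency. A result very near 25% would be borderline, while a strong phenotype and a weak one should separate clearly.

General developmental delay could shrink the liver, but body length and sibling controls already let me look for that. Fixation shrinkage should be similar in both groups. Projected area is not volume, yet it is what the screen would measure, so it is the right quantity to pilot.

I am confident this design can answer the question, and I will run it as it stands.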